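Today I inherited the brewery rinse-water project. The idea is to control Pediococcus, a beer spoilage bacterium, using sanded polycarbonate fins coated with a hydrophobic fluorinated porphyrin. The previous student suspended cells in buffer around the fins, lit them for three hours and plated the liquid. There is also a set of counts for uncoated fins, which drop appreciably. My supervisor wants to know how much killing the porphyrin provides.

My first impulse is to subtract the uncoated counts' decline, but that assumes cells disappear onto both surfaces equally. They never touch polycarbonate where it is coated. Nor can I assume that a hydrophobic film catches more, since a fluorinated coating can nearly remove the loss seen on rough plastic. If that happens here, subtraction would shortchange the porphyrin. The evidence is only liquid counts for one E. coli strain and one different coating, so what I need most is coated fins in the dark.

I will set up four conditions, coated and uncoated, each lit and dark, in triplicate or more. Sanding, fin packing, aeration, temperature and sampling times must match. Each run gives L = log10(initial count / final count).

First I will look at the uncoated pair. Equal losses implicate the fins themselves, and extra loss under the lamp means light or heat damage. Then, treating the losses as independent, I will calculate:

[L(coated, lit) − L(coated, dark)] − [L(uncoated, lit) − L(uncoated, dark)].

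If the coated fins lose next to nothing in darkness and the uncoated pair agree, I can credit the porphyrin with essentially everything and record the uncoated loss on its own. If the coated dark loss is sizeable, or I need to rule out attachment triggered by light, I will recover and plate cells from the fins and compare total survivors.

Will the rate make sense? Singlet oxygen reaches less than about 200 nm in water, so cells must come close, though they need not remain stuck. Taking D as roughly 5 × 10⁻¹³ m²/s, √(2Dt) is about 100 µm over three hours. I will compare that with the fin spacing, since millimetre gaps could make killing slow.

Last, I will soak coated fins in buffer, remove them, and illuminate the buffer with uric acid. Loss of this probe beyond that in fresh buffer would suggest leached porphyrin.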